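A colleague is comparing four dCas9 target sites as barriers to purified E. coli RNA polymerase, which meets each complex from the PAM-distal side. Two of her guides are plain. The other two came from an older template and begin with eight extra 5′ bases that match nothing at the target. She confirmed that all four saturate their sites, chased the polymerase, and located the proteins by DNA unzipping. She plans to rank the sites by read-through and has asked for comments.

The ranking would confound site with guide design. Expect the two extended guides to let more polymerase through than plain versions would. From the PAM-distal side, polymerase rezips the DNA bubble and strips the guide from its 5′ end, and a dangling tail probably helps that separation start. Her saturation check shows that dCas9 was present, but says nothing about how easily it is evicted.

She should remake those two guides without the extra bases and repeat the comparison, holding chase time and GreB constant. She should also run one site with and without the tail, because the tail effect rests on a single in vitro control and its size for her sequence is unknown. Telling 40% from 60% read-through takes about 100 collisions per guide, spread across chambers. The counts need correcting for templates that lacked a protein or lost one spontaneously.

If she then wants a tighter barrier, she can add a 5′ inverted repeat of six or seven nucleotides that pairs with the displaced DNA strand, bridging the bubble.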